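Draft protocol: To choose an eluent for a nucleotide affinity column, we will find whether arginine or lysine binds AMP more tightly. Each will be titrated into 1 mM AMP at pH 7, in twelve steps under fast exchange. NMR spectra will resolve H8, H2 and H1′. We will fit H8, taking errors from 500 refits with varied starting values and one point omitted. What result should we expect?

Comments: All 500 repeats inherit one decision, namely which signal to believe. Repeats with a common limitation can agree closely while being wrong together. Simulations of a ring-shaped peptide, for example, can return the same incorrect shape every time because each run is stuck behind the same barrier.

Expect errors that are too small, and possibly a convincing winner that H2 or H1′ would place second. Protons can disagree that much in these systems. The cause is unknown, so nobody can say beforehand which amino acid H8 will favour, and you could build the elution around the weaker binder. Amend the analysis as follows.

1. Fit every resolved, nonexchanging proton separately. Distrust extreme Kd values from small or nearly linear shifts.
2. Rank by one shared Kd per amino acid, and show the per-proton spread. If large, saturating shifts conflict, report their apparent values separately instead.
3. Take intervals from replicate titrations or a bootstrap, using the refits only to expose unstable fits.
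4. Leave out each proton in turn. If the order flips, call it probe-dependent and name the proton responsible.
5. Confirm the winner by another technique before adopting it, since pooling has not been validated for amino acid–nucleotide binding.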